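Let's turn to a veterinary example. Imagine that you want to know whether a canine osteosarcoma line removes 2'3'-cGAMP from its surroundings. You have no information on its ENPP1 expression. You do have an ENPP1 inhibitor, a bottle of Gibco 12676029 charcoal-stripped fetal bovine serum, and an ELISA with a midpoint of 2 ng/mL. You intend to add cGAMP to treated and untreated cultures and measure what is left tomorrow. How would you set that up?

Medium that contains serum can leave cGAMP intact overnight. With this particular serum, 100 ng/mL persists on mouse MC38 cells, which lack ENPP1, and on human HepG2 cells when their ENPP1 is blocked. Cells with the active enzyme degrade it. So if you assume the serum will eat your substrate, you may overload the ELISA, starve the cells for nothing, or add a protective inhibitor that hides your answer.

Start with the bottle. Put 100 ng/mL cGAMP into replicate wells of DMEM, with and without 10% serum, and leave out cells and inhibitor. Sample immediately and after 20 hours at 37 degrees. If neither group falls further than the spread among replicates, your lot is suitable, although you haven't learned why. If just the serum group falls, get another lot. If the serum-free group falls as well, examine your technique and your assay.

Now move the dog cells into DMEM with 10% of the accepted serum. Give the treated wells their inhibitor, give the others vehicle, and wait half an hour. Add the same concentration of cGAMP, take your starting sample, and incubate as before.

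Here is the step to remember. For cell-free and fully inhibited wells, first dilute as if nothing has disappeared. One hundred divided by two gives you fiftyfold. Because this line is uncharacterized, also run its samples, treated and untreated, at something like fivefold.

Is this certain to work? No. Persistence is known for those mouse and human cells, and in a canine line it is something to check. Your cell-free wells can't tell you whether these cells remove cGAMP another way, or whether your compound blocks the dog enzyme. The second dilution helps cover those possibilities. So once the lot passes, keep the serum in, reserve the inhibitor for the treated wells, and load both dilutions.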